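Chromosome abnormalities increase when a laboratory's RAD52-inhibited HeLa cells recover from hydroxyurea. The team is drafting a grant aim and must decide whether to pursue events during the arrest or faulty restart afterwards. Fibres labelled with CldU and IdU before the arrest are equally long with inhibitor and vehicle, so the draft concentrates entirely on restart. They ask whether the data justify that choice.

The usual reasoning equates unchanged length with intact DNA, but staining reports only the longer surviving labelled strand. If the two nascent strands at a reversed fork retain lengths x and y, the fibre measures max(x, y). Resection can reduce x while y conceals the loss. Removing single-stranded DNA with S1 nuclease brings the measurement towards min(x, y), so the team needs this digestion before dismissing degradation.

They should stall vehicle and inhibitor cultures with and without 50 µM mirin, keeping unstalled controls. After permeabilising in buffered 0.5% Triton X-100 for 5–10 minutes, they should wash, incubate matched dishes in S1 buffer with or without 20 U/mL enzyme for 30 minutes at 37°C, wash again and harvest for spreading.

If inhibitor IdU tracts fall below vehicle only after digestion, and mirin restores them, the aim should include MRE11-dependent degradation. Native IdU staining should confirm exposed nascent DNA, because gaps are also cut, and neutral comets should show that breaks have not yet formed. This behaviour has little testing across cell types, so they should replicate it before rewriting.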